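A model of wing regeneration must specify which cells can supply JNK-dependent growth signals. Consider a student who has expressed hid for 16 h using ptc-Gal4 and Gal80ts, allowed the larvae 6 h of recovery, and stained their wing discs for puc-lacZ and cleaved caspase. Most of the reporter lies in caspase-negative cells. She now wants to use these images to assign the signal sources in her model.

A transcriptional JNK reporter appears hours after caspase activation and is depleted late in apoptosis. A long pulse can therefore make survivors seem the only responders, while dissecting straight after a short pulse shows little induction. Before assigning sources, the student should repeat the ablation with 6 h at 30 °C followed by 6 h at 18 °C, accepting less killing. This should reveal puc-lacZ in both dying and surviving cells, making both candidates for her model. The timings rest on limited qualitative imaging, so she should confirm that cells carrying both stains are visible.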